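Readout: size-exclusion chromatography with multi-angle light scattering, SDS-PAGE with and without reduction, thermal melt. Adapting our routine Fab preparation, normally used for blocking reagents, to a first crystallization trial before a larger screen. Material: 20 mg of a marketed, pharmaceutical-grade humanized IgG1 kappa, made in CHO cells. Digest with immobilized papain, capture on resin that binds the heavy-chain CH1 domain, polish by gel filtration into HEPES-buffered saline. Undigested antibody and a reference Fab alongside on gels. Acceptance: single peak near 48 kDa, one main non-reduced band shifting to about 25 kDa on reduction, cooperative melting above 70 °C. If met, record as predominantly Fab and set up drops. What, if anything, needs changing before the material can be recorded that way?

The preparation is being moved from blocking experiments, which mainly require binding activity, to crystallization, which is more sensitive to what else is in the sample. The starting material raises little concern. A pharmaceutical humanized IgG1 is a single, well-purified antibody with the hinge that papain cleaves and the human CH1 domain that the resin needs.

The most serious candidate for mistaken identity is Fc. At roughly 50 kDa, with chains of about 25 to 30 kDa on reduction, it could run with Fab on gel filtration and look similar on gels. However, Fc has no CH1 domain and should pass through the resin. Identity therefore rests on selective capture as well as size, and trace carryover would not undermine the description "predominantly Fab".

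The resin will also retain undigested IgG, singly cleaved antibody and any F(ab')2. These are around 100 to 150 kDa, so gel filtration should separate them, and substantial leftovers would be evident by light scattering and on the non-reduced gel beside the intact antibody. Light-chain dimers could mimic Fab in mass, but they too lack CH1 and should be negligible in this material.

Overdigestion or disulfide damage during papain treatment is also possible. Extensive nicking would produce smaller bands on reduction, while loss of the interchain disulfide would give a strong 25 kDa band without reduction. Either would fail the stated gel criteria. The melt would not identify Fab by itself, but it supplies the separate evidence that the captured protein is folded.

What remains is whether the new use demands more. Papain can leave slightly ragged hinge ends that these methods would not resolve. That might affect crystal quality, but such molecules are still Fab, and a first trial is the direct test of whether they crystallize. Quantity is adequate too, since 20 mg of IgG gives at most about 13 mg of Fab, and even half of that provides over 600 microlitres at 10 mg/mL. HEPES-buffered saline is a suitable starting buffer.

Nothing needs changing. If the acceptance criteria are met, record the material as predominantly Fab and set up the drops.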